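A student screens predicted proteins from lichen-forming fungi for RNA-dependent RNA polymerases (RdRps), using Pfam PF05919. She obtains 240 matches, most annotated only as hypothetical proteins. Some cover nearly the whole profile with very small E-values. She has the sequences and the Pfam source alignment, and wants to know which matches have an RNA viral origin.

She should make RdRp and reverse transcriptase (RT) profiles compete for every match.

Question 1. Why are her best E-values insufficient?

PF05919's alignment has contained RT relatives, and a profile recognizes whatever it was trained on.

Question 2. How does she obtain the competing profiles?

She infers a tree from the alignment, recognizes RdRp and RT groups by their known members, and models each separately. If RTs are absent, she uses outside RT references.

Question 3. Which matches remain candidates?

Those whose RdRp bit score minus RT bit score is positive go forward for validation, except near ties, which stay unresolved.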